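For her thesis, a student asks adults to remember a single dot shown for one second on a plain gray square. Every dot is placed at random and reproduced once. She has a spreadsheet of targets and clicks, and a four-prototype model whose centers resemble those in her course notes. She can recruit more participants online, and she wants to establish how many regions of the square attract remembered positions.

Question 1: Has she shown that there are four regions, and would corner prototypes be a better test?

Answer: No, neither version tests the number. Both return four by construction and can lump distinct regions together. Agreement with her notes may only reflect a shared assumption.

Question 2: What should she collect next?

Answer: She should run about 500 transmission chains from uniform starting points, with each person's click shown to the next person as the dot to remember. About 20 links, extended if the distribution is still drifting, allow faint shared biases to add up. If people share a prior and sample from their posterior, the chains converge on that prior. Smoothing the endpoints with a Gaussian of width 0.025 of image size should reveal regions of differing strength and shape toward the sides and vertices.

Question 3: How should she state the count?

Answer: She should include only peaks that hold up in both halves of her chains and under narrower and wider kernels. The number describes her group at one second of viewing with the stated smoothing. A much shorter glimpse or heavier smoothing could yield fewer.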